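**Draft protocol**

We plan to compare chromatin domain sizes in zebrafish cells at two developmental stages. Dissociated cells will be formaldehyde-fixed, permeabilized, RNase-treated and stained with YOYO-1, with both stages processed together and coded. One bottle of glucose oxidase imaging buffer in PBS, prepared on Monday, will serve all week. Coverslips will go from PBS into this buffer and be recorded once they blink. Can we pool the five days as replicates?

**Comments**

Observer bias would be many reviewers' first concern, but the coding covers it.

Replicates need the same history, and here a stored solution keeps changing. Early samples experience that change gradually, while later ones receive it all at once. Where a specimen is sensitive to speed, as even fixed ones can be, identical final conditions can conceal different treatments.

This buffer makes its own acid. Monday's cells will acidify slowly, whereas Friday's will be dropped into an already acidic solution. Fixed human nuclei shed roughly 40% of their volume within ten minutes of a sudden move to about pH 3.6, even in low salt. The cause is unknown, and zebrafish may differ, but later domains could look smaller, blurring or mimicking a stage difference.

Don't pool on this plan. Gradual acidification gives much less distortion and better localizations in human cells, so give it to every coverslip:

1. Mix fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose at each mounting.
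2. Seal both stages three to five hours before their microscope slot, tracking pH in a spare.
3. Record near pH 3.7, at about 20% of starting fluorescence.
4. Before pooling, compare confocal volumes of the same nuclei before and after acidification, which should agree closely at both stages.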